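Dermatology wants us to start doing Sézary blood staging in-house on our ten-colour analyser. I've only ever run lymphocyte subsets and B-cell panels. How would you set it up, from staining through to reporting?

I'd use one tube to identify aberrant T cells, confirm TRBC restriction and derive an absolute count. A good ten are CD45, CD3, CD4, CD8, CD2, CD5, CD7, CD26, TRBC1 (clone JOVI.1) and TRBC2, with a viability dye replacing CD2 for older samples. Give CD7 and CD26 bright fluorochromes, since you are measuring their loss, and titrate CD3 and the TRBC antibodies together because they can interfere.

Stain 100 µL of EDTA blood, up to about a million white cells, ideally within 24 hours. Incubate for 15 to 20 minutes in the dark, lyse, wash and acquire at least 100,000 leucocytes, aiming for 20,000 T cells. Run your usual subsets on the same draw for the absolute CD3 count.

Gate live singlet lymphocytes generously, since Sézary cells can be large and CD3-dim. Look for a distinct CD4 cluster, typically lacking CD26 and often CD7, and only then plot its TRBC1 against TRBC2, much as you would light chains. Above 85% of either, in at least 200 events, supports clonality. This matters because benign dermatoses also expand CD7-negative and CD26-negative cells. If surface CD3 or both isoforms are weak, repeat with cytoplasmic staining. TRBC1 alone is workable (above 85% or below 15% positive), but commonly gives spurious dim subsets, so call those indeterminate pending dual staining or TCR gene testing. Multiply the abnormal fraction of T cells by the absolute CD3 count.

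B0 is below 250 cells/µL, B1 is 250 to 999, and B2 is at least 1,000 with a relevant clone. Send out TCR gene testing at diagnosis to match blood with skin, and whenever flow is equivocal. Report phenotype, percentage, absolute count, CD4:CD8 ratio and the corresponding B category. Include total CD4-positive CD7-negative and CD4-positive CD26-negative counts too, and agree with dermatology which count drives staging, as trial protocols differ.

Before going live, run about 20 normals, some inflammatory dermatoses and around 20 samples split with your reference laboratory, spanning B0 to B2. Establish precision, stability and quantification limit, and join an external quality scheme.

Keep each patient's baseline plots, because small incidental clones are common and phenotype helps distinguish them. Ask for treatment history too, as mogamulizumab can leave very few CD4 cells to assess.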